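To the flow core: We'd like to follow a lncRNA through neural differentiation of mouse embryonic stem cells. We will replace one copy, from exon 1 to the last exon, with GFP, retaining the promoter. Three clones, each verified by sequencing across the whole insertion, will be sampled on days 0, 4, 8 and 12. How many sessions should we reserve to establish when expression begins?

Mistargeting is the first thing most people would query, but your sequencing covers that.

The booking depends more on your measuring a gene's activity after taking out its body. Even a perfectly built reporter may stay dark if the excised DNA contributed to transcription or RNA processing. This is one untested explanation for Hotair in mice, where a near-complete lacZ replacement from exon 1 causes the knockout phenotype but fails to report, and a replacement from exon 2 reports accurately.

Exon 1 reporters usually work, so for your gene this is only a suspicion. But all three clones would share any design fault, and their agreement could persuade you that expression never begins.

Please reserve just four sessions for now, covering one pilot differentiation. Bring parental cells and a proven GFP line, and measure the endogenous RNA in the parental culture at each time point. If GFP tracks the RNA, book eight more sessions for two further differentiations. If both are absent, try other times or inducing conditions. If the RNA appears and the control fluoresces but your clones don't, measure onset from the RNA, or rebuild with exon 1 and the first intron intact, starting GFP in exon 2 with its own start codon and Kozak consensus.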